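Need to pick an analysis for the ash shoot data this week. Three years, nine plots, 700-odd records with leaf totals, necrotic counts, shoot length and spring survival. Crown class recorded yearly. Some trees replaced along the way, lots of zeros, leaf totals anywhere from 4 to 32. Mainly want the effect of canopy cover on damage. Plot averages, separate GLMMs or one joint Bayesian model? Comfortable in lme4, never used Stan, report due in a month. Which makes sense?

Use separate GLMMs. They answer your question and fit comfortably into a month. I'd use glmmTMB, which shares lme4's syntax and handles overdispersed proportions:

glmmTMB(cbind(necrotic, total - necrotic) ~ canopy + factor(year) + (1|plot/tree), family = betabinomial, data = d)

This weights for the unequal leaf totals. Give replacement trees new IDs, and rerun without them as a check, since replacing dead trees with healthy ones can hide damage. Add a plot-by-year random effect if the data support it. Check residuals with DHARMa, adding zero inflation only if you have more zeros than the model predicts.

Leave crown class out of the main model if it describes dieback, because that is partly your outcome. If it describes dominance, it overlaps with canopy cover, so show results with and without it. Shoot length can also respond to shade and disease, so omit that too. Analyse spring survival in a second, binomial model, making sure dead shoots aren't dropped for missing lengths.

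Your shoots with more than 20 leaves may be vigorous collar sprouts, which can show little necrosis or mortality and make badly damaged trees look healthy. The pattern and cutoff are uncertain, so graph both outcomes against leaf total within plots and years. If those shoots stand apart, summarise them separately and report both models with and without them.

If canopy was measured per plot, you effectively have nine replicates. A regression on the nine plot averages is then a valuable check, and I'd trust its interval if wider. A joint Bayesian model is worth revisiting in brms if you later want to know whether canopy affects survival through necrosis. For the report, show predicted damage across your canopy range with confidence intervals.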